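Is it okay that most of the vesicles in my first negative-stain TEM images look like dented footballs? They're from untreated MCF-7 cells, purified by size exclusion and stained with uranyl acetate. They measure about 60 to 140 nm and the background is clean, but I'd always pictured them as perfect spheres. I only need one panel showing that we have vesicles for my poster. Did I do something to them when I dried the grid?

Yes, that's perfectly normal. The dented football, usually called cup-shaped morphology, is the classic appearance of EVs in negative stain. They are roughly spherical in solution, but they partly collapse as the grid dries, and uranyl acetate pools in the hollow. So drying did cause it, but you did nothing wrong. Seeing their native shape takes cryo-EM, which you don't need for this poster.

Your 60 to 140 nm range fits small EVs, and the clean background is a good sign, so I'd use the images you have.

1. Choose a sharp, representative field with several well-separated vesicles and even staining. A close-up inset of one is a nice addition if there's room.

2. Add a 100 or 200 nm scale bar from the original calibration before resizing, and export at 300 dpi at the final print size.

3. Use a caption such as "Negative-stain TEM (uranyl acetate) of SEC-purified extracellular vesicles from MCF-7 cells, showing typical cup-shaped morphology."

Call them "small EVs" rather than "exosomes", since TEM of a purified prep can't show where in the cell they originated.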